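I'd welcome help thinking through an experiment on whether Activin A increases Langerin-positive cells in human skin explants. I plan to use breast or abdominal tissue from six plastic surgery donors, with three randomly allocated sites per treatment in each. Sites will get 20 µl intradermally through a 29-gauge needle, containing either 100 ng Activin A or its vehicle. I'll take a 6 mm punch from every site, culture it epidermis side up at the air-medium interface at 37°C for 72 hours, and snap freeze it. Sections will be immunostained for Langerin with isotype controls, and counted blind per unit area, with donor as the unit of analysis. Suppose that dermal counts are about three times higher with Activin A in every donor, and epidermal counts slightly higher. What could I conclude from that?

Needle injury, fluid distension and 72 hours of culture can all mobilise epidermal Langerhans cells into the dermis. However, vehicle sites receive the same handling, and sites are randomised within donors. To explain the result, injury would have to be consistently much greater at Activin A sites in all six donors, which is implausible. Handling may set the baseline, but it does not explain the difference.

Activin A could itself redistribute existing cells. Simple emigration from the epidermis should lower epidermal counts, so the slight rise argues against that as the main explanation. It does not exclude a contribution, because a small fraction of the dense epidermal population could noticeably enlarge the sparse dermal one. Reduced escape into the medium or better survival could also raise both counts.

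The supported conclusion is that Activin A increases Langerin-positive cells in cultured human skin, about threefold in the dermis relative to vehicle, with weaker evidence for an epidermal effect. With no circulation, these cells must come from the explant itself. Induction of Langerin in resident dermal cells is a plausible explanation, but the counts do not establish their origin or that they are true Langerhans cells. Treating dermis stripped of epidermis, with CD1a and EpCAM co-staining, would address those questions.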